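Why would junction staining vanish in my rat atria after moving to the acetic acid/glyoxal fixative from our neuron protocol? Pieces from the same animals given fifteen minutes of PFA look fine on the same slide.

Most likely it's the acetic acid. It suits neurons, but in heart even 0.8% can nearly erase N-cadherin and connexin-43 staining, possibly by denaturing or extracting the proteins. Your PFA pieces on the same slide largely clear the antibody, tissue and staining run.

The next possibility is overfixation, if you also adopted the neuron protocol's timing. Brain recipes can use 9% glyoxal and 8% acetic acid overnight, which can also leave heart shrunken and brittle. Or your antibody may not tolerate glyoxal, which modifies proteins differently from PFA, notably at arginines.

I'd go back to fifteen minutes of PFA for junctions. If you need glyoxal, use 3% with no acid or ethanol: mix 3.75 mL of 40% stock with 46.25 mL PBS, record the pH and fix overnight at 4°C. This suits mouse heart but is less certain in rat atria, so compare it with and without 0.8% acetic acid, beside your PFA control. Recovery without acid confirms the cause. If both fail, try 15 and 60 minutes of plain glyoxal before calling the antibody incompatible. If another target needs the acid, split each atrium between the fixatives.

For pieces already fixed, try Tris-EDTA at pH 9 for 15 to 20 minutes at about 90°C, drying the sections well first so they stay on. Signal returning means the epitope was masked. Failing that, try an antibody to a different region of the protein. Use the PFA pieces to locate discs with N-cadherin, since it is also acid sensitive.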